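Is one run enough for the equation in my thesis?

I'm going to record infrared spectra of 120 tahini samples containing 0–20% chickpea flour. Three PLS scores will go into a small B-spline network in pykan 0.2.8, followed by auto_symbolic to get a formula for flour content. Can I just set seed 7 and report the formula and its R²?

No. Your network's R² will reproduce, but on tahini the same seed can give a superb formula or rubbish.

Try ten seeds, with roughly six repeats at three, your thesis seed included, and store each formula immediately. State within-seed spread, across-seed spread and failure counts. Using validation samples, compute each formula's R² and its fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are formula and network predictions. Fidelity under 0.5 is a reasonable ground for rejection. Choose using both scores, then report that saved formula's test R².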